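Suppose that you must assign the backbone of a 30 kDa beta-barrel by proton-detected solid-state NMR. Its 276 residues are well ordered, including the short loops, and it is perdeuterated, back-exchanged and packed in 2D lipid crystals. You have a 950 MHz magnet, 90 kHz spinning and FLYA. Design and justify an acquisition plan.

Model answer: Signal loss through motion is the familiar concern, but this protein is ordered throughout. The harder problem is combining separate observations of hundreds of similar units. Records merged through one common key become ambiguous wherever two units have the same key, and such collisions multiply as the set grows.

In the six standard carbon-matching 3D spectra, that key is the amide peak. Amide overlap, compounded by similar carbon shifts among candidate neighbours, probably explains why these spectra can leave three quarters of such a barrel unassigned despite excellent resolution.

I would therefore schedule one additional pair alongside the six from the outset. Limited evidence suggests that this brings coverage to about half, with little gained from further spectra. After (H)CANH and brief sensitivity trials, I would choose 4D (H)COCANH and (H)(CO)CACONH if affordable, since they record CA and CO together. Otherwise I would use 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighbouring nitrogens. I would accept shifts agreeing in at least eight of ten FLYA runs, then verify each stretch against the spectra.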